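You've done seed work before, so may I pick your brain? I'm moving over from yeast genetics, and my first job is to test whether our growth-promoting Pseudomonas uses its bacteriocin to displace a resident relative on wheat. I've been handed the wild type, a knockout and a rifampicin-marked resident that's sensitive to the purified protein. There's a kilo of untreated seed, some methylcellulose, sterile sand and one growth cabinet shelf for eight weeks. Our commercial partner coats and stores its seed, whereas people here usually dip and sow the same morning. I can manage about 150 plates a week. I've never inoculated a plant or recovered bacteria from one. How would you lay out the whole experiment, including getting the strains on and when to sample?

I'd put the resident in the sand, around 100,000 CFU/g, and sow seed coated with wild type, knockout or methylcellulose alone. Coat with washed cells in 1% methylcellulose, aiming for ten million CFU/seed. Sow half wet and half thoroughly air-dried, checking loading by plating seed washes.

Drying releases the Pseudomonas bacteriocin syringacin M, suppressing neighbours during regrowth, so wet sowing alone could miss an effect. Yours may differ. To check, also grow each strain 1:1 with the resident overnight on seed, dry half and sow in moist, sterile sand.

Spend two weeks piloting recovery and dilutions, including uninoculated plants. Then run two independent three-week rounds at 20 °C, with six separately potted, randomised plants per treatment per harvest, sampling on days 7 and 14.

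Shake off loose sand, weigh roots and vortex in saline with glass beads. Spot dilutions onto King's B with and without rifampicin, about 120 plates per harvest. Fewer residents per gram with wild type than identically handled knockout supports bacteriocin-mediated displacement.

Meanwhile, store coated seed your partner's way, check survival and include it in round two, spotting two samples per plate.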